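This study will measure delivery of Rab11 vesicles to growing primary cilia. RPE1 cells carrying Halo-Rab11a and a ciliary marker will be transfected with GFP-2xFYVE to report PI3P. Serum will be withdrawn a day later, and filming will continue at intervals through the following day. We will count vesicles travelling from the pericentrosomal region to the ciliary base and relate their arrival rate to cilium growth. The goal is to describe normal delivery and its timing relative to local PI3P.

The vesicles to be counted start from the central Rab11 pool, which is the structure that 2xFYVE eliminates in Balb 3T3 fibroblasts after about two days. RPE1 cells will not necessarily behave alike, but if they do, the films would describe delivery in cells that have lost this pool. Sensor validation will therefore precede tracking.

Samples. We will transfect the filming line with the sensor, GFP alone or the double C215S sensor. The loss in fibroblasts requires PI3P binding, so this non-binding mutant controls for expressing the protein itself. Untransfected neighbours will provide a further reference. DNA dose and serum withdrawal will follow the filming protocol, with samples taken at the first and last filming times.

Imaging. Cells will take up labelled transferrin for 45 minutes before fixation and Rab11a staining. Confocal stacks will cover the full cell depth so that a cluster lying beneath the nucleus is counted.

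Scoring. An observer unaware of the construct will record the presence of a central cluster, separately for Rab11a and transferrin, in a few dozen cells per group. Weakly expressing cells will be included. We will also note peripheral Rab11a puncta and transferrin held in enlarged sensor-positive endosomes.

Evidence required. Acceptance will rest on the cluster frequencies. A recycling curve cannot substitute, since fibroblasts without the compartment still release transferrin normally. Nor will a brightness cutoff suffice, because dimmer fibroblasts lose their central transferrin receptor as well.

Decision. If sensor cells retain both clusters as often as the controls, tracking will proceed at that dose and within that time window. If they do not, we will transfect later or use less DNA, then repeat the full imaging comparison to see whether this helps. If no usable condition passes, we will film Rab11 delivery without the sensor and locate early endosomes by endogenous EEA1 staining in fixed sister cultures.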